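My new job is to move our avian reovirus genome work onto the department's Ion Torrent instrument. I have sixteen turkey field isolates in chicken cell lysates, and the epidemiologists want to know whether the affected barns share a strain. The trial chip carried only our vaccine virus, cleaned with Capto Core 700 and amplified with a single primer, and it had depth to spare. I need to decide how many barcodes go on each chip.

Scaling from that trial could overestimate my viral reads tenfold or more. Adapted vaccine virus can mask the host RNA that survives resin and amplification, while field isolates typically come out only 1–5% viral. Changing the sequencer leaves that contamination in place.

Before reverse transcription, I will therefore hybridize probes to chicken 18S, 28S and mitochondrial RNAs, treat with RNase H and then DNase I, and purify on beads. That usually makes most reads viral. Since isolates vary, I will load barcodes assuming 10% until a field-isolate pilot gives me my own figure.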